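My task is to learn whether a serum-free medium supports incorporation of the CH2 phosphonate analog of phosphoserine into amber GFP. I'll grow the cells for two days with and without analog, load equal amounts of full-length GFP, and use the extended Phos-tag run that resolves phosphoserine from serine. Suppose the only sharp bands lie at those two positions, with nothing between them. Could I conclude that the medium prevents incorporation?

Weaker expression without serum is the obvious objection, but loading equal GFP takes care of it.

The weak point is that I'd be arguing from absence, under conditions never shown to display the thing sought. A negative means little if its expected location comes from theory alone, because one property of a molecule need not govern how it travels.

I would be looking between the bands because the phosphonate's higher second pKa implies weaker Phos-tag binding. On limited evidence, and for no known reason, analog GFP instead runs much more slowly than both natural forms and spreads when the run is prolonged. It could be a haze near the top, and I would reject a perfectly usable medium.

I couldn't draw that conclusion, then. I need a shorter run, beginning at 100–120 minutes and 25 mA on an 8% gel, with serine, phosphoserine and analog standards alongside. The first two can merge, provided the third is tight and clear of them. After blotting the full resolving gel, I'll score the high band that matches the analog standard and depends on feeding. Only if that band is missing while its standard is sharp will I report no detectable incorporation.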